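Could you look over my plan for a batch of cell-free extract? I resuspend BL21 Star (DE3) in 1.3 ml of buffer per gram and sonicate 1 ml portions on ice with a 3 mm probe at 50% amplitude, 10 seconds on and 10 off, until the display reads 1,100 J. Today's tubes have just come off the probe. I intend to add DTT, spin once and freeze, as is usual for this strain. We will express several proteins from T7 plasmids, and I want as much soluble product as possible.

Give the clarified extract an hour at 37°C and a second spin before you freeze it. This incubation is called run-off, and its value depends on how much energy went into lysis.

Your dose is 1,100 J divided by 1 ml, about twice the optimum of 540 J/ml for your setup. BL21 Star does well without run-off at that optimum, which is why people skip it. At double the energy, the extract loses activity and run-off helps restore it, even for T7 expression.

Handle today's batch as follows.

1. Add DTT to 3 mM and spin at 12,000 × g for 10 minutes at 4°C.
2. Collect the supernatant and flash-freeze a few aliquots as untreated controls.
3. Incubate the rest at 37°C for one hour.
4. Repeat the spin and flash-freeze aliquots of the new supernatant.
5. Run triplicate reactions with both versions at 30°C for 20 hours. Measure soluble yields of your own proteins, since GFP can rank extracts differently.
6. Divide the yield with run-off by the yield without it. Expect a ratio above one.

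The controls matter because the evidence for this rescue is narrow and its size is uncertain. Recovery may be incomplete, so next time, start from 540 J/ml and direct freezing, which is usually the best combination.

To settle a permanent protocol, cross 270, 540 and 1,070 J/ml with run-off or none, and with exponential or stationary harvest. Assay all twelve extracts as above, calculate the ratio for each energy and harvest, and test the interaction between energy and run-off by ANOVA. Confirm your choice with an independent preparation. Testing run-off at only one energy would hide the fact that the better treatment can switch as the dose rises.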